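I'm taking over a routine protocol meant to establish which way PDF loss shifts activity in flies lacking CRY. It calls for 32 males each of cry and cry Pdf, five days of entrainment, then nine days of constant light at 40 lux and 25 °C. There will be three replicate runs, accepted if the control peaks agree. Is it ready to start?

All three runs share one stimulus strength, and only the controls are used to judge reliability. But a steady reference says nothing about what the other group is sensitive to. If that group's response varies with the stimulus, repetition will just confirm an answer peculiar to my setting.

These flies still receive light through their eyes. The cry controls are nearly indifferent to its intensity, so they would probably pass under bright lamps too. The double mutants, for no established reason, peak hours late in dim light and hours early in bright light. At 40 lux I'd probably write "PDF loss delays activity", and someone at 1,000 lux could contradict me with equally good data.

It isn't ready until intensity is a factor. I'll put 32 flies per genotype at each of 30, 300 and 1,000 lux, checked at the tubes, with matching temperature and entrainment. I'll take fitted peaks on day two, because the double mutants lose their rhythm after four or five cycles, and report period and rhythmicity alongside. The replicates will repeat the whole series. Unless the mutant-minus-control difference keeps its sign throughout, I'll report each shift with its own intensity.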